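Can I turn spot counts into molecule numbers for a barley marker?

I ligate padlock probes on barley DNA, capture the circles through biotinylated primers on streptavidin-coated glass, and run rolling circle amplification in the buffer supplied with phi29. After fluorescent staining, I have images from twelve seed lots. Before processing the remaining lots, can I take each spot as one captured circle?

Best answer: Not reliably with that buffer. On streptavidin glass, the products spread into faint, irregular shapes with several intensity peaks, so software misses some and splits others. Repeat the amplification with 15% PEG 4000, which means replacing 15 µl of water with 50% stock in each 50 µl reaction. Incubate for two hours at 37 °C, then wash and stain. You should get about one bright, round spot per captured circle. Compaction oligonucleotides work far less well. To get back to barley marker copies, calibrate ligation and capture losses separately.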